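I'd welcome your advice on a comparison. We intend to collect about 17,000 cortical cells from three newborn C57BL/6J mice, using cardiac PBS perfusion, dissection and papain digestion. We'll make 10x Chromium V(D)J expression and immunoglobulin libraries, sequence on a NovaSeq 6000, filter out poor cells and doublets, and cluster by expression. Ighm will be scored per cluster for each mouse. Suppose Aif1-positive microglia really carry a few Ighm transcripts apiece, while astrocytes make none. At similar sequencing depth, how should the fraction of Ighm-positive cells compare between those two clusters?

If this comparison misled you despite clean quality checks, the likeliest hidden step would be digestion, when residual blood B cells or plasma cells could break and release Ighm RNA. Doublet filtering would miss that. To erase the difference, however, this RNA would have to contribute about as much per droplet as the microglia's own transcripts. That is unlikely, because perfusion removes most blood, newborns have very few plasma cells, and ambient RNA would reach both clusters at a low level. Intact B cells should cluster separately, marked by Cd79a and Ms4a1.

The other possibility is dropout. With roughly 10 to 30% capture, three transcripts per cell would give detection in about 25 to 60% of microglia. Capture would have to be far poorer to bring that down to background.

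You should therefore see a clearly higher Ighm-positive fraction in microglia in each mouse, plausibly tens of per cent, mostly with one or two UMIs, against near zero in astrocytes. Many microglia will score negative despite expressing it. Score this from the expression library, since unrearranged Ighm transcripts would yield no productive V(D)J contigs, and an almost empty immunoglobulin library would not contradict the result.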